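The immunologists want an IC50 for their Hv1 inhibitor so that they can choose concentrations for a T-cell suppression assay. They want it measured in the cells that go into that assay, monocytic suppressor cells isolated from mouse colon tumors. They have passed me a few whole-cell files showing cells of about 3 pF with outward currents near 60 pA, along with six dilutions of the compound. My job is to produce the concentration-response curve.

Proton currents in these cells are about as small as the leak. Uncorrected leak would look like drug-resistant current and distort my curve, while demanding Nernstian tail reversal would throw away valid cells.

Since repeated long steps also seem poorly tolerated, I'll use two-second ramps, −60 to +150 mV, from −80 mV every 12 seconds. Solutions will be strongly buffered, with impermeant ions, at pH 6.2 inside and 7.4 outside. From each sweep I'll subtract its own line, fitted to the straight subthreshold segment between −60 and −30 mV, then average three readings at +145 mV.

I'll admit stable cells whose current exceeds subtraction error and falls reversibly in acidic baths, with threshold moving positive. Each gets one or two concentrations at pH 7.4, then 200 µM ClGBI, which should remove around 75%.

I'll correct plateau fractions for time-matched vehicle and fit f = 1/[1 + (C/IC50)^h], where h is the Hill slope. This IC50 is only apparent, because gating changes also reduce ramp current. Reversal in transfected cells can indirectly check for altered internal pH.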